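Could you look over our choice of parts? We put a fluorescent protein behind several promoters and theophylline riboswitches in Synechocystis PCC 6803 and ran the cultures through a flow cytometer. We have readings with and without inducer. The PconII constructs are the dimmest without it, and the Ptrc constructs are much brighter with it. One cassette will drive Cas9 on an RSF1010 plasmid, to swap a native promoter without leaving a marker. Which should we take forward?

Most people would pick the dimmest uninduced culture, since stray Cas9 kills transformants. But that ranking ignores the induced state, when Cas9 must deal with roughly twenty chromosome copies. PconII designs tend to edit poorly, and a dim switch need not be tight: riboswitch C is both weak and leaky.

Subtract autofluorescence, then look for substantial induced signal together with a high induced-to-uninduced ratio. My starting choice is Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. Keep the whole leader, because its contribution has not been separated from the promoter's.

Add your guide, a donor with 350 bp arms, and PnrsB driving LVA-tagged MazF for later plasmid removal on nickel.

The evidence covers few loci, and fluorescence is only a proxy, so test editing directly. Select transformants without inducer, alongside a control lacking Cas9 expression, then plate with and without 0.25 mM theophylline. You want plentiful transformants, heavy induced killing and edited survivors. Rank cassettes by the fraction surviving multiplied by the fraction of survivors edited.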